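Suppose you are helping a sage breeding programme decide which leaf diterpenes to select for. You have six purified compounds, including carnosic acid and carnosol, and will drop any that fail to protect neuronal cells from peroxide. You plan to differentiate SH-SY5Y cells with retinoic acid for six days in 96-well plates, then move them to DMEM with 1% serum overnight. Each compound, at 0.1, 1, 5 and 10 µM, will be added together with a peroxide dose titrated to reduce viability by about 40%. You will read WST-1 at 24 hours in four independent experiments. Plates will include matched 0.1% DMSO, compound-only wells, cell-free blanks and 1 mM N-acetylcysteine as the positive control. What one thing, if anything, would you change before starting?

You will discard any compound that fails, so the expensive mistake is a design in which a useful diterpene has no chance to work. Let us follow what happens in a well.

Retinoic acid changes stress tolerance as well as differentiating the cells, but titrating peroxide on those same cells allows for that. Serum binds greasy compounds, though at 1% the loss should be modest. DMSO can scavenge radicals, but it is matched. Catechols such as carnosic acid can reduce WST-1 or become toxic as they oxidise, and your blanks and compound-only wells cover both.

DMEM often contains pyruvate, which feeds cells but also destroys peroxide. So the medium takes part in the experiment. Titration fixes how much viability is lost, but does it ensure that the loss is equally preventable in any medium? It does not, and you could end up breeding against a compound because of what the cells were sitting in.

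I cannot get from that possibility to a recipe by reasoning. What has been found experimentally in this model is that a few micromolar carnosic acid may give no viability rescue in DMEM with 1% serum, yet protect well in a serum-free neuronal medium with the same simultaneous addition. This rests on limited evidence and has no established explanation. Your positive control would not alert you, since N-acetylcysteine tends to protect under both conditions.

I would make medium a factor in the screen. One day before treatment, put half the wells into Neurobasal-A with 0.4% antioxidant-free B27 and no serum, and keep any compound that protects in either half. Give each medium its own peroxide titration, and look first at the 5 and 10 µM carnosic acid wells to see whether the difference appears. I am fairly confident this is the most useful change, although it may not reveal every protectant.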